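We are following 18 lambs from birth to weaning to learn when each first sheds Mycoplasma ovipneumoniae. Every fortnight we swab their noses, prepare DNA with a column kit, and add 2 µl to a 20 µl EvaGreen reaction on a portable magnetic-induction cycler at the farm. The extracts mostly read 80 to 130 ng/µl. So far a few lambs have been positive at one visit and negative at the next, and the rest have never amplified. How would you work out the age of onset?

Retest the stored extracts before assigning any ages. Nasal DNA can remain strongly inhibitory after a column, whichever cycler reads it, so a lamb may seem to switch on and off as the mucus on its swab varies. You are loading around 200 ng per reaction, which is a warning sign, though not a validated threshold.

For every lamb and visit, run the original eluate beside a 1:10 dilution. Call the visit positive if either tube gives the right melt peak. Pay particular attention to the earlier blank visits, since dilution could add severalfold more positives and move onset forward by weeks.

Look at diluted Cq minus neat Cq too. Values well below 3.3 indicate inhibition, as does a signal found only after dilution. I cannot predict the gain with your mix, so tally the visits detected by each tube alone. Return to neat DNA if none is rescued and the gaps are near 3.3.

Place first detectable shedding between the first positive visit and the preceding one. Infection may begin earlier, because nasal swabs miss many carriers even after dilution, so add nasopharyngeal swabs if you can.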